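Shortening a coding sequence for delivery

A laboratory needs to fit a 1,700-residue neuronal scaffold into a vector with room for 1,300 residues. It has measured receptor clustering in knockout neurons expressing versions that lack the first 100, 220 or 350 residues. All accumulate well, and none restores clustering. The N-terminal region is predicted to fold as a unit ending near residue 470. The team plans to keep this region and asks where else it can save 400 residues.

Test a version lacking the whole N-terminal region before committing space to it. Each existing deletion leaves part of the folded unit, which may misfold, send the scaffold to the wrong place or inhibit what remains. A blot cannot exclude these effects, and three cuts sharing the same flaw do not confirm one another. A larger deletion might work, and here it would also fit the vector.

1. Refine the boundary using structure predictions and conservation, and mark what each old construct leaves behind.
2. Delete through several nearby positions, such as 470, 485 and 500, without entering the next domain.
3. Truncate from the C terminus as well, so that both portions are tested separately.
4. Quantify clustering in an assay that distinguishes weak rescue from none. Calculate 100 × (construct − knockout)/(full length − knockout), and plot this against the endpoint. Check abundance, and keep mislocalized constructs in the assay because they may retain function.
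5. Repeat any recovery with independent clones and cultures. Coexpress inactive versions with the full-length scaffold to look for interference. Inhibition suggests a dominant-negative product, although its absence leaves open that a remnant disables only its own molecule.
6. Choose the design. An active complete deletion becomes a candidate, provided its output is sufficient for the purpose. If several complete deletions fail despite normal abundance and retained partner binding, keep the region and seek savings elsewhere. Short alanine substitutions at conserved positions in the full-length protein can then locate its important features.

How often longer deletions restore function is not well established, so only these constructs can answer the question for this scaffold. Recovery may be partial or absent. A region that cultured neurons can spare may also matter in an animal, so validate the shortened protein where it will be used.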